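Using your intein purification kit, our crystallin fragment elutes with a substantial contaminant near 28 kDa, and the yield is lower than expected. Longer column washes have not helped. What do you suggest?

The band is most likely the free intein and chitin-binding tag, about 28 kDa if your vector uses Mxe GyrA. Premature cleavage in the cells would generate it and lower your yield. Try inducing at 16 °C, keep thiols out of the lysis buffer, and change the residue before the intein if it is aspartate.

The tag should stay bound, so its elution suggests overloaded resin or association with your crystallin. Use more resin and 0.5 to 1 M NaCl, and pass the eluate over fresh chitin, with size exclusion as a fallback.

Run whole cells, pellet, flow-through and boiled resin on a gel, ideally with an anti-CBD blot. Free tag in cells confirms premature cleavage, while precursor left on the resin calls for longer, warmer cleavage with fresh DTT.

Lysine, arginine or glutamine before GyrA can also cleave early, so if cooling fails and your fragment's end is flexible, try glycine there. It doesn't suit every construct, so check thiol release in a small prep.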